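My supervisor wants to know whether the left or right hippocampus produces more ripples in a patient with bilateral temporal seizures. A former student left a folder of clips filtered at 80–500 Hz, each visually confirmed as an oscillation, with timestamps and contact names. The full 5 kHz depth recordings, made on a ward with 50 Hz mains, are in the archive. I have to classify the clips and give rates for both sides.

Could I do it all from the folder? No, because the filter has removed the evidence I need. A brief gamma burst has a wide spectrum, and its upper tail survives as a convincing little ripple. Visual confirmation doesn't settle its frequency, and normalizing to background won't rescue the measurement. If one hippocampus makes more gamma, I could report a ripple asymmetry that isn't there.

I'll request the archive and use the clips just to time each Hilbert envelope maximum. For every timestamp, I'll Stockwell-transform one raw second, read the power at that moment, and seek a distinct peak from 60 Hz up to 500 Hz.

Then each contact gets separate rates for gamma (under 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz), with a check for second peaks. Perhaps a fifth will move to gamma, but that expectation rests on little evidence, so I'll calculate it for each side.

Before comparing sides, I'll plot the peak frequencies. A cliff at 60 Hz would tell me to search lower still.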